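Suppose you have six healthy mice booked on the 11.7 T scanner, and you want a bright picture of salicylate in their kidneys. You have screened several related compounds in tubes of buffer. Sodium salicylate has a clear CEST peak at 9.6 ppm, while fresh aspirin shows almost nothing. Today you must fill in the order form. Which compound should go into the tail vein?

Choose aspirin, as its DL-lysine salt. Your tubes lack the esterases that turn it into salicylate within minutes in a mouse. With activation that quick, delivery can apparently matter more, so injecting salicylate itself sets no ceiling on signal. Give 100 µL of fresh 300 mM solution and image from baseline through an hour. Expect a faster rise and roughly triple the kidney contrast, around 15% against 5%, with either agent peaking at 30–40 minutes. The evidence is thin, so give half your mice equimolar sodium salicylate, and confirm that this high dose is tolerated.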